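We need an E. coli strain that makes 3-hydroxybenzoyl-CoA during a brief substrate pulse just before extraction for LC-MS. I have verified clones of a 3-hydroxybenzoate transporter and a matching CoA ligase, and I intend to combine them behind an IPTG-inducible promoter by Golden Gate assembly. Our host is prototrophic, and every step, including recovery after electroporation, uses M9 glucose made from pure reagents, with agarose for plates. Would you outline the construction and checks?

Go ahead with the direct assembly. The circumstance that would change my advice is a supply of substrate during cloning. Yeast extract can contribute traces of benzoate derivatives, and an uninduced transporter and ligase may turn these into thioesters that E. coli cannot clear, apparently draining its free CoA. Such builds can benefit from a third gene that consumes the product. Your cells are in pure M9 glucose from recovery onward, so even with a leaky promoter, the medium offers no aromatic acid to import and activate.

First, check both genes for internal sites recognized by your assembly enzyme, and choose distinct overhangs. Run the reaction, desalt it and electroporate. Allow longer for recovery and colony growth than you would in rich medium, with about two days for the plates. Check several colonies by restriction digest, sequence a couple of good candidates, and freeze stocks from the same medium.

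Finally, induce a culture, apply the pulse and extract promptly. Include an unfed sample to establish background and a ligase-only strain to show what the transporter contributes.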